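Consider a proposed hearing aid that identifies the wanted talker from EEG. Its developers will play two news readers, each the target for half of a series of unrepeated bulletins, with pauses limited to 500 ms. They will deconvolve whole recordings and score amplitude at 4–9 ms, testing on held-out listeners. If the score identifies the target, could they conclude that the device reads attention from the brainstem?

Overfitting is the familiar danger, and the held-out listeners guard against it.

The inference, however, rests on equating an early lag with an early processing stage. Deconvolution can relocate part of a slow response into that lag, bringing its information along.

The readers' pauses, short as they are, elicit large cortical offset and onset responses that track attention. These become a baseline shift extending across zero lag and through the scoring window. The device could therefore succeed on cortical activity alone, and the brainstem claim would not follow.

To test that claim, the developers should zero the EEG wherever either reader is silent for over 490 ms, then deconvolve both streams from the same masked data. Each bulletin must also appear both attended and ignored, in counterbalanced order, since one reader's passages can evoke unequal responses. They should score wave V only after confirming that the baselines match well before zero.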